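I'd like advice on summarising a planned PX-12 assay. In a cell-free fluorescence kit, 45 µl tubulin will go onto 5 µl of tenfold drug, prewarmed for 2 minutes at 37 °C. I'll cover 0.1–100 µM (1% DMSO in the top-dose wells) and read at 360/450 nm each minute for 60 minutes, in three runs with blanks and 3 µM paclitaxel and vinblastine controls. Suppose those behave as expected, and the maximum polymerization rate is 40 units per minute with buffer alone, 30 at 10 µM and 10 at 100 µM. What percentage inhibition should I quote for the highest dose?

I start with 1 − 10/40, which is 75%, but the top dose contains 1% DMSO and the buffer reference doesn't. Could that matter much? DMSO tends to promote assembly, strongly at around 10% and only modestly at 1%. If it raised the control rate to 48, inhibition would be 79%, and even a fall to 32 would give 69%. To explain the whole effect, it would have to slow assembly fourfold, which is implausible.

Does anything run out? A typical kit has roughly 20 µM tubulin, so 100 µM drug is about a fivefold excess, while 10 µM is substoichiometric. Binding or reaction could deplete free drug, which matters for interpreting potency but not for inhibition at a stated added dose. Assembly takes minutes to tens of minutes, so readings each minute should capture the steepest slope.

I would quote about 75% inhibition of the maximum polymerization rate at 100 µM PX-12, relative to buffer alone, compared with 25% at 10 µM. I'd state that the top dose contained 1% DMSO, and add a matched solvent well to refine the figure, expecting a shift of only a few points.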